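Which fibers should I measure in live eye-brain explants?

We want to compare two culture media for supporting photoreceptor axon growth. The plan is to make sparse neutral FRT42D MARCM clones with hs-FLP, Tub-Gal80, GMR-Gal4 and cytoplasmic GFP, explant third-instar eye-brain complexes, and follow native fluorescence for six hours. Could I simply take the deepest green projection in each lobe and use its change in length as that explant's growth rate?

A quick measurement of the deepest projection could give you a growth rate for something that isn't a clonal axon at all. Bolwig's nerve, the larval optic nerve, already extends beyond the lamina at this stage, and in some fixed, antibody-stained MARCM preparations it is GFP-positive despite Tub-Gal80. Whether it shows by native fluorescence in a stock like yours is an open question, so look for it and choose axons by where they begin.

1. Dissect several larvae of the full genotype that have had no heat shock. View them with your live settings, then fix them and stain with anti-GFP alone.

2. Read the pattern. A labeled nerve in an otherwise dark disc means you can continue and exclude the nerve. With no labeling, continue once you know that the nerve is intact and shocked siblings have labeled clones. Scattered green disc cells point toward leaky FLP. A completely green photoreceptor field calls for confirming that the animals carry Gal80.

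3. For the movies, take a starting stack that includes the disc, the stalk and the lobe. A view of the lobe alone won't tell you where a fiber comes from.

4. Look for the nerve first. It comes from the direction of the mouth hooks, crosses the eye-antennal disc without connecting to any cell bodies there, and goes down the stalk. Exclude it from measurement. An explant with a fluorescent nerve is still usable, as that alone doesn't indicate a general loss of repression.

5. Select only axons that you can follow to a GFP-positive cell body in the disc. This is the essential step, and it applies even if you have no spare larvae for the unshocked control.

6. Divide each selected axon's change in length by the elapsed time, then average within each explant.

Compare the media using those averages, with axons drawn from cells at similar distances behind the morphogenetic furrow.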